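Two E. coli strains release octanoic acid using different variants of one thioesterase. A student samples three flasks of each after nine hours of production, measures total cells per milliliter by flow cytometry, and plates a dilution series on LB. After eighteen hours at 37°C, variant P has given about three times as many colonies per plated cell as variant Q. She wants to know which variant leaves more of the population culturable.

Declaring P three times as viable would credit it with better survival when it may simply recover sooner.

To be counted, a cell must both be culturable and have grown into a visible colony. For n plated cells, culturable fraction s, and proportion a(t) of eventual colonies visible at time t, the count is n × s × a(t). Her ratio is therefore (sP / sQ) × (aP / aQ).

The second factor cancels only if both strains are equally far along. After product stress, colonies can accumulate for about five days, with different delays even between variants. If aP were 0.9 and aQ were 0.1, Q would really be three times as culturable as P.

To remove that factor, let both proportions reach one. Mark existing colonies, keep the plates from drying at room temperature, and recount daily for at least five days. That timing is thinly supported, so require two straight days without additions in both strains. Then take plates with 30–300 colonies and calculate s = final count / (total cells/mL × mL plated × dilution fraction).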